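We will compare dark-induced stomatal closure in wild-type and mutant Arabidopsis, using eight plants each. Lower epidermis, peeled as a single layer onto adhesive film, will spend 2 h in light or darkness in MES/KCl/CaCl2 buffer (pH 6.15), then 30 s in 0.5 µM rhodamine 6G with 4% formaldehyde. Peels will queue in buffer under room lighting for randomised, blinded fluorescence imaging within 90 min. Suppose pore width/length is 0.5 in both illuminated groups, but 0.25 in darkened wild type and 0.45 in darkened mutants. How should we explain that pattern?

Let's put the changes side by side. Wild type goes from 0.5 in light to 0.25 in darkness, a 50% reduction, while the mutant goes from 0.5 to 0.45, a 10% reduction. The matching light values give us a common reference, and the wild type shows that peels on this film and in this buffer can close.

Now we should consider the queue. If 30 seconds in formaldehyde left guard cells responsive, darkened stomata might reopen under room lighting. But we have a single exposed cell layer, and a molecule that small diffuses across such distances in seconds. Cross-linking need not be complete, because we only need to disable the ion pumping that drives opening, and 4% formaldehyde is a severe treatment for that machinery. Room light is also a weak opening stimulus.

How large would any residual movement have to be? To create this pattern from normal closure, mutant stomata would have to reopen from about 0.25 to 0.45 after fixation, while identically treated wild-type stomata stayed narrow. Randomised imaging prevents one genotype from systematically waiting longer, and reopening shared by both would tend to shrink the gap. We would need a large, mutant-specific escape from fixation, which is unlikely. Plotting aperture against waiting time would let us check for drift using the images we already have.

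So we explain the pattern as strongly impaired dark-induced stomatal closure in the mutant, which shows about a fifth of the wild-type response at two hours despite a normal aperture in light. Because we see it in isolated epidermis, the defect does not require ongoing signals from the mesophyll and most likely lies in the guard cells. This single time point leaves open whether closure is slower or less complete, and whether the fault is specific to darkness or affects closure generally.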